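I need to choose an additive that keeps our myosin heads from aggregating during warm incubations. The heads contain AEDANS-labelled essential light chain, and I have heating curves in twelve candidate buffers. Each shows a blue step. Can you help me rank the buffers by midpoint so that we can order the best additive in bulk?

Establish what the step measures before ordering. Free light chain can emit further to the blue than bound light chain, so your midpoints may rank its release as the regulatory domain melts.

Record unheated spectra of free and bound labelled chain in your buffers, exciting at 365 nm, then heat the free chain alone. If it is bluer and shows no step itself, release is the likely explanation. Aggregation can be delayed substantially without moving that step, so your ranking could discard the best additive. Choose using light scattering or pelleting instead.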